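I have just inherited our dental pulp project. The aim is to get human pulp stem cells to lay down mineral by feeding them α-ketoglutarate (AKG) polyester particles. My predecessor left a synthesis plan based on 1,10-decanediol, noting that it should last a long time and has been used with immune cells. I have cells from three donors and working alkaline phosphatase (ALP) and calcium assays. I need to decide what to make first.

I should start with 1,8-octanediol and let the pulp cells' tolerance decide the final choice. Longevity is a poor guide, because every AKG released comes with a diol. In pre-osteoblasts, decanediol particles push ALP down while octanediol particles push it up. Decanediol particles also intensify the response of stimulated macrophages, which I would not want in an inflamed tooth.

I will stir equal masses of AKG and octanediol for 36 hours at 120 °C under vacuum, precipitate from dichloromethane into methanol, and make particles by sonicated emulsion. Smaller, more hydrophilic particles tend to perform better.

Could I justify decanediol by keeping the dose low? At 85 µg/mL, dividing by the repeat-unit mass of 284 gives at most 0.3 mM diol. That looks comfortable, but engulfed particles may expose the cell interior to much more. I must test finished particles as well as free diol.

The ranking may differ in pulp cells, so I will require ALP and calcium above untreated, diol-only and size-matched PLGA controls. I will also check macrophages with and without lipopolysaccharide.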